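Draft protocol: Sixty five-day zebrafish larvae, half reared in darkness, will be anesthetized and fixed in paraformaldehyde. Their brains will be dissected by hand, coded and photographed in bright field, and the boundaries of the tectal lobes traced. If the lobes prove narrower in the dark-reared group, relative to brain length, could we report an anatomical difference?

Comments: Dozens of repeated dissections invite a batch method, since handwork accumulates with each specimen. For fluorescent axon staining, fixation in 2% trichloroacetic acid followed by brief collagenase digestion lets whole brains be swirled free together.

That trade is worthwhile only if the readout survives it. Yours is bright-field anatomy, which the acid leaves indistinct, and for which paraformaldehyde and hand dissection are the right choice. The roughly five hours are well spent. A consistent difference would support your report for these fixed brains, though it wouldn't show whether cell number or cell size had changed. Proceed as drafted.

1. Fix both groups in paraformaldehyde for the same time.
2. Dissect and code the brains.
3. Photograph them in one orientation, trace the lobes and compare the groups.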